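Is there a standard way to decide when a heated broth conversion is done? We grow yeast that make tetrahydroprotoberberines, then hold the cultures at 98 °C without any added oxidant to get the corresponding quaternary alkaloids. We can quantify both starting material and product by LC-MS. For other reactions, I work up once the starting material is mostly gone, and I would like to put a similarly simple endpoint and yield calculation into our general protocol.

Define the endpoint as no further rise in product, beyond replicate error, between samples taken many hours apart. Expect to need roughly a day and a half.

Your usual rule fails because the starting material vanishes at the beginning of a four-electron oxidation whose later chemistry is slow. Most of it can be gone in four hours, when you may have only a quarter of the attainable product. Partly oxidized intermediates are the likely explanation, although that is an inference.

Have the protocol call for replicate capped aliquots with matching air headspace, assayed before heating and after 4, 12, 24, 36 and 48 hours. Checking again after just one extra hour can hide the climb. Missing material should be written off only when product has flattened or begun to fall.

For yield, subtract the product present before heating from the final product, then divide by the initial substrate, all in molar units. Anything from about one third to four fifths is plausible. Experience is limited to canadine and tetrahydropalmatine, so require a fresh curve for each new substrate, vessel, medium, aeration or temperature.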